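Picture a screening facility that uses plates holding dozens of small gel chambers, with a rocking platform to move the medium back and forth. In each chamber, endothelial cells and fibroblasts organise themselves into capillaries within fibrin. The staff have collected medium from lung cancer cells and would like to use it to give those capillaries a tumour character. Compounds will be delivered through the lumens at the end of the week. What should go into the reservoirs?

Most people would try a fifty-fifty blend, or titrate in ordinary wells and take the strongest tumour marker response. But a flat culture cannot tell you whether a tube will stay open. Tumour secretions keep vessels growing when they should be settling down. By half strength you risk grotesque networks with patchy flow, and by two-thirds the tissue may leave the walls. A rocker still depends on the plumbing those cells build.

So begin with a third. Give complete medium for the first day, then leave out added VEGF and FGF everywhere, because that is the regimen under which a third is workable. Bring in the tumour medium after the second day, with your other supplements at their usual final levels.

Treat this as a starting estimate, since its support is qualitative and comes from a different cancer. On your first plate, try zero, a quarter and a third. Duplicate that series with the growth factors left in, as some laboratories grow perfusable ordinary networks that way. On day seven, add 70 kDa dextran, and pick a recipe whose vessels look bulbous yet fill from end to end, chamber after chamber.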